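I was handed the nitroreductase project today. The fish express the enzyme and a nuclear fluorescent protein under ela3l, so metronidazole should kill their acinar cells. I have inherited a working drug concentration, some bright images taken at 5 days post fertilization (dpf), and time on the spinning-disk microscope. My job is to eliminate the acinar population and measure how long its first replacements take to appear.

My first thought is to dose at 5 dpf, but those images only show cells that already express the enzyme. Acinar tissue keeps dividing quickly until around 7 dpf, and immature cells could turn on ela3l after the drug is gone. With ela3l-driven caspase-8, treating at 5–7 dpf leaves several percent that regrow early, while 7–9 dpf removes virtually everything. My system depends on the same promoter, so I could end up timing the expansion of leftovers. The starting age is my main decision.

First, I will give untreated larvae 48-hour EdU pulses at successive ages to see when division falls in our facility.

Second, I will pilot ablations before and after that fall, probably starting at 5 and 7 dpf. Metronidazole needs its own exposure time, which I will establish and hold equal between groups. The support for this timing is narrow, so I cannot skip the comparison.

Third, I will collect on days 0, 2, 4, 6 and 8 after washout, always after 48 hours of EdU. The remaining fraction will be treated volume divided by control volume at the same age.

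Fourth, I will judge the kill on days 2–4. Any sooner and I am measuring dying cells, while much later the schedules may have converged. I will count nuclei, since glowing debris can look alive, and back that up with ela3l and trypsin qPCR.

Fifth, I will search for EdU-positive acinar nuclei through day 4. I want almost none. If there are plenty, I will push the start back, as more metronidazole will not help where there is no enzyme.

Finally, I will stain for carboxypeptidase A to find the few ela3l-negative cells expected in the pancreatic head. They are the likely source of replacements, but without permanent lineage tracing, that and my explanation for escape both remain inferences.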